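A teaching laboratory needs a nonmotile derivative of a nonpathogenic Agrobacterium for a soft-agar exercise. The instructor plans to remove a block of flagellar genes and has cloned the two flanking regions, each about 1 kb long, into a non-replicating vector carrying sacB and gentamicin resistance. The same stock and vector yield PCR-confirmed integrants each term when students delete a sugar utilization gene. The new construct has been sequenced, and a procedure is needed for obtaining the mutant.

Ordinary two-step allelic exchange is appropriate. Its weak point is that the donor must integrate before being lost, and some Agrobacterium strains give no detectable first crossover. Such strains call for a replicating donor with separately marked cassette and backbone, since additional screening cannot recover an event that never occurred. This stock, however, regularly yields verified integrants with this very vector. Changing systems would add labor and leave an unnecessary FRT scar.

The construct is introduced and selected on gentamicin, with untransformed cells plated as a control. Integration at the new locus is checked by PCR, using one vector primer and one chromosomal primer beyond an arm. Several integrants are then grown overnight without antibiotic and spread on 10% sucrose. Survivors that have become gentamicin sensitive are tested with primers outside both arms, because the second crossover can either delete the genes or restore the parental arrangement. Sequencing the shortened product confirms a scarless deletion, and comparison with the parent in soft agar establishes the motility phenotype.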